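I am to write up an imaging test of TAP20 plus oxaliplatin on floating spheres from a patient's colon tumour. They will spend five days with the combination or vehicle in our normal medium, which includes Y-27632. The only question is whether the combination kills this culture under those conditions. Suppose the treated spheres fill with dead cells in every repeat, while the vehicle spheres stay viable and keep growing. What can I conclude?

Y-27632 would worry me if the spheres survived, because it abolishes the core killing caused by TAP20 alone in such cultures. Results differ between labs, so I would check ours with and without it before claiming resistance. Here, though, death would be plainly visible against a healthy control, and a supplement that hides death cannot undo that finding. This combination is known, from images alone, to kill with Y-27632 present. I will keep the medium and report killing by the combination at five days, as judged by imaging.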